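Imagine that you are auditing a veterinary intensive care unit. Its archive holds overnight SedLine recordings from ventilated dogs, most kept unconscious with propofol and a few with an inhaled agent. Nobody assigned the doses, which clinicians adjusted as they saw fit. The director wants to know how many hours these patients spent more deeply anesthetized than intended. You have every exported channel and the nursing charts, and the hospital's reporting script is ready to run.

Before you run that script, find out what it throws away. If it drops everything with high artifact, it may drop the very hours you were asked to count, because this monitor sometimes flags a still dog's flattened EEG.

Nor should a low artifact reading reassure you. With propofol or isoflurane, average artifact during the heaviest suppression can be lower than in a conscious dog, whereas with sevoflurane it can be much higher. We cannot explain this, and the little evidence we have may not extend to intensive care.

So put the waveform, suppression ratio and muscle activity side by side. Busy muscles suggest movement, and poor impedance suggests a faulty electrode. A nearly flat line with neither suggests suppression, so keep it and consult the charted dose and blood pressure. Test your reading by seeing whether the flags faded when continuous activity returned and nobody touched the electrodes.

Finally, calculate 100 × suppressed time / total time from each patient's trace. Show the director filtered and unfiltered answers, with the hours lost.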